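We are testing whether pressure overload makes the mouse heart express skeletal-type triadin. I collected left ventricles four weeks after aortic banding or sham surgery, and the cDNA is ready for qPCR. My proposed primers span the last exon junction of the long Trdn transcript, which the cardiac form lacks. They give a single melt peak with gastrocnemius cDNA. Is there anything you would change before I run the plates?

Yes, move the primers. In heart, the promoter for the antisense RNA Trdn-as also drives a sense RNA that splices an unannotated first exon onto Trdn's later exons. Your pair would report it as long isoform, with an identical melt peak, and could mask induction after banding.

Anchor the forward primer upstream of that internal promoter, in shared sequence around exon 8. Amplify across the splice into skeletal-specific exons 9–10, excluding the cardiac terminal sequence. Compare banded and sham hearts with this pair, remembering that it can detect TRISK51 as well as TRISK95.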